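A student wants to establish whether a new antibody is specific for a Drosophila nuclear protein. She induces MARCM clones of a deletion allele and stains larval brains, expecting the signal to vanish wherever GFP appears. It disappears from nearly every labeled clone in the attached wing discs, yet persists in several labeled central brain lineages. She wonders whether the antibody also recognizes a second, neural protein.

**1. How do green lineages arise in this preparation?**

They appear whenever GAL80 stops repressing GAL4. Recombination achieves this by removing tub-GAL80, but central brain neuroblasts can also silence the intact transgene and transmit that state to their progeny. Those cells keep a wild-type allele, so even a perfectly specific antibody stains them. This is rare in wing discs, which consequently cannot vouch for the brain.

**2. What would make this a fair test of the antibody?**

She needs evidence of genotype that relies on neither GAL4 nor the antibody itself. She should place a ubiquitously expressed RFP distal to the FRT on the GAL80 arm, score its loss without viewing the stain, and assess only RFP-negative clones. Signal remaining there suggests cross-reaction or perduring protein.

**3. How can she gauge the problem with her present stocks?**

She should count neuroblast clones per lobe, including empty lobes, in uninduced siblings (b) and induced larvae (m). Roughly b/m of her clones are expected to be false. If a similar share retains staining, her data are compatible with a specific antibody.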